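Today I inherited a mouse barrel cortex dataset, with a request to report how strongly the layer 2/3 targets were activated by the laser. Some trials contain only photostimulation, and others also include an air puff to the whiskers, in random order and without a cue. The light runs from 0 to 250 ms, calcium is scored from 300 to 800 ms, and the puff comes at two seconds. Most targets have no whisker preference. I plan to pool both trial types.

Could the puff bias the pooled value? It could if it overlapped the light. Untuned and oppositely tuned targets would then sit roughly 0.1 ΔF/F below their summed responses, with only the well-driven cells adding fully. Here, though, scoring ends 1.2 seconds before the puff, and the mouse cannot tell that one is coming. Inhibition recruited afterwards cannot alter my measurement.

I will pool as planned, subtract each trial's pre-light baseline, and average the 300 to 800 ms window for each target. I can report those amplitudes without adjustment.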